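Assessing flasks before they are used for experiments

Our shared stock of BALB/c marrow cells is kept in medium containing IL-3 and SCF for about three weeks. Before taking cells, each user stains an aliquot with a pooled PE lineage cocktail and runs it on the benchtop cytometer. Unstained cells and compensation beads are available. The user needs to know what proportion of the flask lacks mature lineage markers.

1. Pretreat all aliquots with heparin and Fc block. By three weeks, mast cells can dominate, and heparin reduces their nonspecific antibody uptake.
2. Stain one aliquot with everything else unchanged, substituting isotype controls of equal concentration and identical fluorochrome for the cocktail. Simply omitting the cocktail, as in a fluorescence-minus-one control, hides that uptake and makes dim mast cells count as positive.
3. Draw the cutoff beyond this aliquot's dim smear, even without heparin, to avoid undercounting negative cells.
4. Verify that stained fresh marrow still gives clear positives, because these settings are not validated.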